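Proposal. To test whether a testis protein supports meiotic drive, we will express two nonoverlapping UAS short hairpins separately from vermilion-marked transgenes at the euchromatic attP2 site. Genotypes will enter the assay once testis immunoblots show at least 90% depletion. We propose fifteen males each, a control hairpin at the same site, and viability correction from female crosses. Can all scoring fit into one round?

Review. Off-target silencing is the familiar objection, and agreement between your two hairpins would answer it.

A marker does remain beside a source of small RNAs. Within a heterochromatic piRNA cluster, a strong marker promoter can obscure an insert's effect, possibly by making its RNAs abundant but inactive, so a null there calls for excision and retesting. Your hairpins, however, are conventional euchromatic transgenes, designed to run from their own promoter, and loss of the protein will directly establish that they work.

One round with the marked lines is appropriate. Run the control alongside them, treat each male as a replicate, and compare corrected transmission as proposed.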